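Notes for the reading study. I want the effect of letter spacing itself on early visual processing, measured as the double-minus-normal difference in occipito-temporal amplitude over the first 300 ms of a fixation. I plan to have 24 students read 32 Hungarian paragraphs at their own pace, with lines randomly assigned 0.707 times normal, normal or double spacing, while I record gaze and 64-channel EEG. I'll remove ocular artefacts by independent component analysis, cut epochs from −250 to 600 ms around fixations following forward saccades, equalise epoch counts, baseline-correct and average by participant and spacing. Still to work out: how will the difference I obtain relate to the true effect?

The difference will mix the effect of spacing with the effects of altered eye movements, so it will not isolate what I want. Double spacing spreads words out, so forward saccades will cover a larger visual angle, and fixation durations will probably shorten. The lambda response, peaking roughly 100 ms after fixation onset, grows with incoming saccade size, which could create a posterior difference even if spacing itself did nothing. Fixations also last only roughly 200 to 250 ms, so neighbouring responses overlap my baseline and the end of my window, with different timing in each condition.

These shifts follow from the manipulation, so randomising lines and equalising epoch counts will not balance them. Independent component analysis removes ocular artefacts but leaves this cortical activity. The bias could rival the true effect, enlarging it at some latencies and masking it at others.

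I will instead fit a deconvolution regression to the continuous EEG, including all fixations, with spacing and a nonlinear saccade amplitude term. As a check, I will compare epochs matched on saccade size and fixation duration.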